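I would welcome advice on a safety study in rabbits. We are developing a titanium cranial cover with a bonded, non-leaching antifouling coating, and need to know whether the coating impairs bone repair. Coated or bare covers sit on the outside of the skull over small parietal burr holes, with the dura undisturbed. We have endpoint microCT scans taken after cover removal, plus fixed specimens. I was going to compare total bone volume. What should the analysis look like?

Make new bone next to the cover your primary outcome. Your coating acts by contact, so bone growing from the dural side may be spared and make the total look reassuring.

First establish from pilot sections which tissues touched the cover, and commit to those sites before unblinding. Decalcify with both surfaces preserved, take central sagittal sections, and stain with hematoxylin and eosin. Include a constant flank, starting at 0.5 mm and widening it if new bone extends farther. Using cement lines, staining and collagen orientation to exclude old cortex, outline three areas: outer surface, advancing edge and dural surface. Average each per rabbit and compare coatings site by site. The dural area is your internal comparison, and microCT is secondary.

Total fractional loss equals the sum of each site's share times its fractional loss. Halving a site that supplies a tenth costs only 5% of new bone, and old bone dilutes that further. Dural bone supplies over half in small mouse defects, but rabbits may differ, so calculate the shares from your bare-cover group.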